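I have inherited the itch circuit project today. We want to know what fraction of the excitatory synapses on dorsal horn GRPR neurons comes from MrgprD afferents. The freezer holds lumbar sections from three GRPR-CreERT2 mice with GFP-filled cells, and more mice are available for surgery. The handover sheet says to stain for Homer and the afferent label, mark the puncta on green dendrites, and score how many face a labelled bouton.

My denominator is the problem. Many synapses on GRPR cells barely stain for Homer, despite bright neighbours and normal Homer1 mRNA. Missing them could push my fraction either way.

I need fresh mice, co-injected with Cre-dependent PSD95-tagRFP and GFP AAVs, given tamoxifen four to five days later, and perfused around day 18. On dendrites expressing both, I'll mark tagRFP puncta with the afferent channel hidden, then reveal it and divide apposed puncta by sampled puncta. Extra PSD95 can alter synapses, so I'll compare spine density with fill-only controls.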